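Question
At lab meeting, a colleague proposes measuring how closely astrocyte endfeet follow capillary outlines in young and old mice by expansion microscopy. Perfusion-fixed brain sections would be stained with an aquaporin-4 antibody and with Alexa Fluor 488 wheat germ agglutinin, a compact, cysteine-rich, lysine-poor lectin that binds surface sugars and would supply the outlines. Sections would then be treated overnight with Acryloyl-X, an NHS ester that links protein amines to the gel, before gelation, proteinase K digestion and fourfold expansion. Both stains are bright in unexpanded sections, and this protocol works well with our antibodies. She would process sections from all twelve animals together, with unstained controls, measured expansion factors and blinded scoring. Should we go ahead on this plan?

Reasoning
Bright staining before expansion tells me that both probes bind, but I need to know what holds each dye in place afterwards. Proteinase K cuts up the tissue, and a fluorophore reliably stays only if its piece of protein is tied to the gel. Acryloyl-X makes those ties at amines. Antibodies have plenty of lysines, so our success with them says little about a lysine-poor lectin.

The label makes this more worrying. Alexa dyes are usually attached through amines too, so some of the lectin's few anchoring sites are probably occupied already. Binding to sugar is no dependable substitute, since that bond is noncovalent and the glycoproteins underneath are being digested. The outline could wash away while aquaporin-4 remains bright.

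Could the cysteines help? They are paired in disulfides, as I know for this lectin, so they offer no free thiols to join the gel. They might make the fold resist proteinase K, in which case a single anchor could retain a whole molecule with its dyes. Earlier fixation cannot help, because the lectin is added afterwards. So loss is a real risk but hardly certain, and labs report mixed results on how well this lectin is retained. An intact, unanchored lectin might also detach and rebind elsewhere, leaving a signal that no longer marks the original boundary.

I am less troubled by other things. Alexa Fluor 488 generally survives gelation well, measured expansion factors handle differences in swelling between ages, and unstained sections reveal the autofluorescence of old brain. Yet neither these controls nor blinding would show that the outline is faithful. A patchy outline could be scored as poor endfoot apposition, and processing all twelve animals together would commit the whole batch before we found out.

I would not start the full set yet. I would take a spare young section and a spare old one through the exact protocol, imaging the same capillaries before and after expansion. If the lectin outlines stay continuous and in register, she can proceed unchanged. If they do not, she should outline the vessels with an antibody to collagen IV, using chemistry we already trust.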